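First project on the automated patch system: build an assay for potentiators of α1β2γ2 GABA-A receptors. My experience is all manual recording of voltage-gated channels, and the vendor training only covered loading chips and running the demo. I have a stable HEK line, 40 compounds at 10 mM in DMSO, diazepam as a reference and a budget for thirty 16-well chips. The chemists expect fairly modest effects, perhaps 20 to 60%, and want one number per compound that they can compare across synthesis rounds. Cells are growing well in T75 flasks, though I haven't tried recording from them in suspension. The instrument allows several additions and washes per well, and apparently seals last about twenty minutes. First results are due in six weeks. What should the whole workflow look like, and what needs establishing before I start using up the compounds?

Measure percentage potentiation of an EC20 GABA response at 10 µM compound, validating the assay first.

- In weeks 1 and 2, spend six chips optimising Accutase harvesting and seals, holding at −60 mV with high internal chloride and MgATP.
- In weeks 3 and 4, use ten for GABA curves, repeatability and diazepam. Apply three-second pulses, washing for two minutes to limit desensitisation. Aim for vehicle drift below 10% and roughly doubled current with 1 µM diazepam, confirming γ2 incorporation.
- Then screen on twelve, keeping two spare. Give three baseline pulses, preincubate for one minute, coapply, and finish with saturating GABA.

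Test one compound per well, with 0.1% DMSO throughout and vehicle and diazepam wells on every chip. Report vehicle-corrected means from three or four wells, accepting only EC10 to EC30 baselines, because potentiation depends strongly on occupancy.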